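Dear student,

A hasty observer would call the clear agar around a swimming *Bradyrhizobium* colony nearly empty. It can hold ten million living cells per millilitre. Our sense of how cloudy bacteria should look comes from broth, and thin, hazy agar possibly hides more of them.

Sequencers can be misled by their reference too. After the same cleanup, a culture-adapted avian reovirus gives a far larger share of viral reads than field isolates do, possibly because it grows to higher titer. Each expectation is sound where it was learned, and misleading elsewhere. Now to your plan.

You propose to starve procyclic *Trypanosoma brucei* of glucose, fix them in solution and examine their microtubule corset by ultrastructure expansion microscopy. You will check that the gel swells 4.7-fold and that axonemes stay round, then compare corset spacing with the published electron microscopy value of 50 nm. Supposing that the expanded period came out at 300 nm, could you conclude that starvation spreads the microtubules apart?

Your conversion would be learned from gel and axonemes, then used on a different structure, and any difference in their behaviour would pass for biology. They are your broth, or your adapted virus. Dividing 300 by 4.7 gives 64 nm, and you would credit starvation with a widening of nearly 30%.

But about 300 nm is what ordinary corsets show. They appear to expand sixfold while the gel, cell length and axonemes indicate about 4.7-fold. Composition probably matters, although shrinkage in the electron microscopy reference could contribute. Your result would be no evidence of spreading.

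Prepare fed cells identically alongside the starved ones. In about ten flat patches from each, search periods of 190–470 nm before narrowing any analysis window. Compare the expanded periods directly, and report each apparent local factor, the period divided by 50 nm, beside the gel's.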